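An early sign of success can stay normal while a later requirement fails. I met this twice in today's reading.

After certain drug treatments, Leishmania parasites still exclude a death stain and still fluoresce, yet most cultures of some lines never regrow during weeks of observation. The signals establish only intact membranes and leftover protein. Why lines differ is unknown.

In Hydra lacking head and foot, holding a wound open activates Wnt genes, an early move toward making a head. Some strains then grow extra heads. Another activates the genes and grows none, possibly because its body inhibits them more strongly.

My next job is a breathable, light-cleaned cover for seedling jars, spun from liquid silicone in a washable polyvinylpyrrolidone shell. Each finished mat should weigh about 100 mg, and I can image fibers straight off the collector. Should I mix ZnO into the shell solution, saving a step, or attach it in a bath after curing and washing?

Fresh images would be my stain or my Wnt signal, recorded before the hard part and so liable to flatter. The hard part here is remaining fibrous without the shell. I could choose the shortcut on good pictures and end up blocking the jars' airflow.

The biology can't tell me which route fails, but shell-loaded ZnO is known to leave nearly airtight films, even at about 1 wt% retained, perhaps by hindering the cure. I'll take the bath. After 24 hours at 100 °C and three ethanol rinses, each mat gets 14 mg ZnO in 40 mL isopropanol and two hours of 365 nm light at 5 mW/cm². Then I'll rinse, dry and measure airflow.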